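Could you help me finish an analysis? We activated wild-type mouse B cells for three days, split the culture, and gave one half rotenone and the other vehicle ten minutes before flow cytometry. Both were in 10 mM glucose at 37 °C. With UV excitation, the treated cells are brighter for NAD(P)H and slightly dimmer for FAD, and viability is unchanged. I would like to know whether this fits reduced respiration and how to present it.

Yes, it fits. The reading would be harder if your cells had lived with a lasting defect. Activated B cells with impaired mitochondrial DNA replication can keep NAD(P)H near resting levels, giving them a higher redox ratio even though they respire less. Reports of that reversal vary between labs, so it needs checking in any chronic model. Your cells, however, were one healthy culture until ten minutes before acquisition. They completed activation together, and the ordinary explanation applies: rotenone blocks NADH oxidation at complex I, so NADH accumulates.

1. Apply the same live, single-cell gate to both halves.
2. Export median NAD(P)H and FAD intensities for every replicate.
3. Calculate FAD/(NAD(P)H+FAD), which will be lower with rotenone given the changes you describe.
4. Plot each treated sample against its paired vehicle, showing both signals beside the ratio.

Describe the result as a fall in the optical redox ratio consistent with acute respiratory inhibition. If you also want to state how much respiration was lost, measure oxygen consumption.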